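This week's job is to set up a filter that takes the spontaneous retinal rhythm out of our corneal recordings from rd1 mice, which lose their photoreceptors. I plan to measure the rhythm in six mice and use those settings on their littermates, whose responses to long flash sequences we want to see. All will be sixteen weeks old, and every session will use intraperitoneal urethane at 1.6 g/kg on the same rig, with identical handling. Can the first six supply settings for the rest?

I would worry if the anaesthetic changed between the two groups. In adult rd1 mice, urethane gives a corneal peak near 7-8 Hz and about 1 Hz wide, while ketamine/xylazine gives one at roughly 10-15 Hz and 5 Hz wide, so settings from the first are too low and narrow for the second. But all my mice share one urethane protocol and one age. Whatever the drug does to the rhythm, it does in both groups. I'll set the filter from the six and use it on their littermates as planned.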